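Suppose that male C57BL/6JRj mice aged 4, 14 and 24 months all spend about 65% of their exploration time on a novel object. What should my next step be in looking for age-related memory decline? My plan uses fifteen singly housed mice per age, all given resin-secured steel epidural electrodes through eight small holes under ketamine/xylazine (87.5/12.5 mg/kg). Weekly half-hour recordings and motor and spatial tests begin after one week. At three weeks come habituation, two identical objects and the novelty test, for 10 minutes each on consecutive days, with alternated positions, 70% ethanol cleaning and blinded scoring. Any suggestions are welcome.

Let's put 65% beside the chance level of 50%. That is a discrimination index of 0.3, a respectable score after 24 hours, with room to fall. We then ask whether our procedure could have made three different ages look alike.

Ketamine/xylazine clears long before testing, although the cooling and low oxygen it can cause may slow recovery. Drilling, steel and curing resin can irritate the underlying cortex, while isolation and repeated handling alter arousal. But the electrodes stay outside the dura, every group gets the same treatment, and we have allowed three weeks. To hide a decline, these steps would have to cost young mice perhaps five to ten percentage points while sparing old ones. Lasting surgical effects are more likely in old mice, which would widen an age gap, and every group still discriminates well. That makes surgery an unlikely explanation.

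Next we look at the objects. Ethanol should leave little cue once dry, and alternating positions deals with side bias. A more attractive or climbable novel object could produce a preference without memory, so we should counterbalance which object is novel. It would need to attract nearly twice the exploration to explain the whole result, which is unlikely with reasonably matched objects. We should also confirm that old mice explore enough, roughly 20 seconds in total, for their percentages to be meaningful.

We would read this as preserved 24-hour recognition of distinct objects, with no large age effect on this task. Our next step is a more demanding hippocampal test, such as 24-hour object location with fresh objects and prominent room cues, alongside the spatial data already being collected. We should interpret it against motor performance and a simple vision check. Decline is more likely to appear there, especially at 24 months, and these scores give us no reason to redesign the implantation.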